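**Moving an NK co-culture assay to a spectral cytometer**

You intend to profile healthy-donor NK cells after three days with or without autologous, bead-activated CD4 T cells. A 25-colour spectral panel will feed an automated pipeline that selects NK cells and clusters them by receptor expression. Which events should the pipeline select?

Avoid a CD3−CD4− filter. On any instrument, it removes real NK cells from these co-cultures, where roughly 5–40% stain for CD3 and many are CD4-dim. The consequences for receptor profiles are not yet known, but prelabelling distinguishes the cell types cleanly.

Check NK purity, apply 5 µM CFSE for 10 minutes at room temperature, and wash before mixing. Include a CFSE reference for unmixing. Flag events as CD4-bright as T cells as possible doublets or contaminants. Cluster the remaining live, CFSE-positive singlets from every condition, retaining CD3-positive and CD4-dim events.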